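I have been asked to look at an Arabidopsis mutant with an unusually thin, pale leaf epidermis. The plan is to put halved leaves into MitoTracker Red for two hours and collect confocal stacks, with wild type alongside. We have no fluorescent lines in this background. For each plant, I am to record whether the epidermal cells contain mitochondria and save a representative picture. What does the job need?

The two-hour incubation makes me pause. I know that a long soak in concentrated MitoTracker Red leaves cut Arabidopsis tissue with longer mitochondria than unstained reporter leaves have, although no one has sorted out whether dye or submersion is responsible. If I were supplying normal lengths, I would need a reporter in this background and leaves imaged straight after cutting.

But my score sheet only asks whether mitochondria are there. An elongated mitochondrion in an epidermal cell still counts as a yes. Extra length cannot change my answer, so the dye is the right tool and I have no reason to start a cross.

Here is what I will do.

1. I will take comparable leaves from several mutant and wild-type plants, halve them, and stain them by our usual recipe. Wild type will tell me whether the staining worked that day.
2. I will keep an unstained piece of each genotype, so that I can recognise the tissue's own fluorescence.
3. After two hours, I will rinse the pieces and mount them gently, without crushing the surface.
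4. I will set the detection window to exclude as much chlorophyll emission as possible, then view stained and unstained pieces with the same settings.
5. I will collect stacks from the outer surface down into the mesophyll, with transmitted light images to locate cell boundaries. With such a thin epidermis, I need to be sure that the signal is not from the layer beneath.
6. I will look for distinct stained dots or rods inside intact epidermal cells, away from the cut edge. If a piece shows no staining anywhere, I will repeat it rather than score it as negative.

Then I will record the result for each plant and caption the pictures as showing where mitochondria are present. I am going ahead with the stain as planned.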